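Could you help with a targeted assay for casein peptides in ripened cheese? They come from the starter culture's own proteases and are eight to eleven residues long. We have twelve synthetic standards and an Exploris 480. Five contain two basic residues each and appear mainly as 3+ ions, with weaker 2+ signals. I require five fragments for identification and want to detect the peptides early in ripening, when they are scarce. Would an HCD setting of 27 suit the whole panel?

For those five 3+ ions, start near NCE 16.

Count each peptide's Arg, Lys and His at any position, leaving out the N-terminal amine. An ion with more charges than that is overcharged. It has a proton that no basic side chain holds, which probably helps the backbone break at very low energy. Its optimum can be about half the usual 30, and roughly ten units below that of its 2+ form. That gap rests on little evidence, so measure both. Ions that are not overcharged can start at 26 to 30.

Your five-fragment requirement is no reason to compromise in the low twenties. Several specific fragments can be plentiful in the mid-teens, and harder collisions can destroy the long ones. Leftover precursor is acceptable.

Work through the panel as follows, with overcharged ions first and the others afterward, since some of those also benefit.

1. Pool the standards so that no precursors share an isolation window, and infuse them.
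2. For every charge state, cover NCE 4 to 42 in steps of 2, taking five scans per setting in random order. Starting at 20 could hide the peak.
3. Retain fragments of three or more residues, and discard precursor-derived ions.
4. Average the scans, rank the fragments at each energy, and select the energy where the fifth has its greatest absolute intensity.
5. Check that this signal drops on either side, then divide it by the fifth-ranked intensity at NCE 30. The benefit is clear if the ratio is at least 1.5 and a one-sided Welch's test gives p below 0.05.
6. Verify by LC-MS which charge dominates, and record reference spectra at its selected energy.

Remeasure if you change instruments. These individual settings will not transfer to wide-window DIA, where many precursors share one energy.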